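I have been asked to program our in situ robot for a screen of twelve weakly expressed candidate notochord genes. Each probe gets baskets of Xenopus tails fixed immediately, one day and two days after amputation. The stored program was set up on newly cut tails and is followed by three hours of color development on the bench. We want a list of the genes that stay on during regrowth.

My first concern is that the program was tuned on open notochords. By day one, epithelium covers the cut and reagents enter poorly. However uniformly the robot works, a steadily expressed gene could appear to switch off. The healed baskets must therefore determine my settings.

For those, I will enter a 15-minute proteinase K step and 10 minutes for every wash in PBS with 0.2% Tween, then allow roughly 24 hours in BM Purple with levamisole. I will pilot the enzyme on healed tails, starting at 10 µg/mL at room temperature, and check that the blastema and its covering survive. If the sense baskets darken, I will develop for less time.

Newly cut tails will be my positive controls under both programs, although the long one may saturate them. They must not decide when I stop the rest.

These timings have only narrow, qualitative support and may not equalize access. I will score detection without ranking intensity, and hybridize on sections before listing any gene as switched off.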